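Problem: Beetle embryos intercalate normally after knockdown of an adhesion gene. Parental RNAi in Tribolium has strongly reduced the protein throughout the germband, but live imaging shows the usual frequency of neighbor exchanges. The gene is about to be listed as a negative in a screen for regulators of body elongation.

Embryo-wide depletion may preserve the adhesion balance between competing junctions, so stronger RNAi could still miss a role. Produce small, marked patches of cells lacking the protein. Tally exchanges separately according to whether one or both separating cells, joining cells, or surrounding neighbors are affected, since pooling masks sensitive positions. Compare failures divided by groups scored in each class with unaffected groups and uniformly depleted embryos. Extra failures in mixed groups suggest that differences between neighbors matter. Evidence for this comes from fly eyes, so list the gene as unresolved until you have checked.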